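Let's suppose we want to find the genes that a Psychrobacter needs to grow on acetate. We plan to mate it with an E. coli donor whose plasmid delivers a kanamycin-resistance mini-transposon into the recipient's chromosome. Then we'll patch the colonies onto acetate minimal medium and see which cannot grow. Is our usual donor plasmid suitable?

You may remember that pBBR1MCS-2, broad host range and all, won't establish in some Psychrobacter strains. That rests on anecdote, and laboratories disagree, with strain D2 accepting it. So whenever you need a plasmid to persist, you try it empty in your own recipient first.

But where does our resistance marker end up? It sits in the chromosome and is copied along with it. We actually want the delivery plasmid to disappear, so adding a native replicon would work against us. Use the ordinary suicide donor, select for insertions with the usual controls, and screen on acetate.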